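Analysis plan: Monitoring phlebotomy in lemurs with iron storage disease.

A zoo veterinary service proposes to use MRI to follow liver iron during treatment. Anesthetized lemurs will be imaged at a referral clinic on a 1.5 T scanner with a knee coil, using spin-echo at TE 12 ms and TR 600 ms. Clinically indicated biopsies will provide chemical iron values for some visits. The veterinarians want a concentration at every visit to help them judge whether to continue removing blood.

Ordinary practice would express liver intensity relative to muscle, which cancels scanner scaling but can sacrifice precision. In iron-loaded minipigs, the ratio fits biopsy iron more poorly than liver intensity alone at TE 12 ms, TR 300–1000 ms and up to 34 mg/g dry tissue. That holds for one or more 1.5 T body-coil systems. Our timing is similar, but our animals and coil are different, so we will select the predictor by direct comparison before issuing any estimates.

1. The clinic will use the same coil, positioning and gain at each appointment and record any automatic rescaling. A stable phantom will be scanned each time, so that equipment drift can be told apart from a response to treatment.
2. On one slice, we will outline uniform liver and paraspinal muscle, free of vessels and motion artifacts. Regions will measure 10 × 10 mm where anatomy permits, and a consistent smaller size elsewhere.
3. We will assemble biopsy-matched scans from several appointments, covering the concentrations at which treatment decisions are made.
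4. Two straight lines will be fitted, one relating ln(iron) to mean liver intensity and one relating it to liver/muscle.
5. Each lemur, with all its visits, will be excluded in turn and predicted from the remaining animals. We will compare mean absolute errors in ln(iron). Putting animals in the right order is insufficient, because the veterinarians will act on concentrations.
6. We will inspect liver, muscle and phantom intensities over time for appointments at which they rise or fall together.

If liver intensity gives smaller errors and the scale is steady, we will adopt it for this scanner, coil and gain, and continue the phantom scans. If the ratio performs equally well or better, or the tissues shift in step, we will adopt the ratio. The selected equation will then be fixed for the whole course of treatment.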